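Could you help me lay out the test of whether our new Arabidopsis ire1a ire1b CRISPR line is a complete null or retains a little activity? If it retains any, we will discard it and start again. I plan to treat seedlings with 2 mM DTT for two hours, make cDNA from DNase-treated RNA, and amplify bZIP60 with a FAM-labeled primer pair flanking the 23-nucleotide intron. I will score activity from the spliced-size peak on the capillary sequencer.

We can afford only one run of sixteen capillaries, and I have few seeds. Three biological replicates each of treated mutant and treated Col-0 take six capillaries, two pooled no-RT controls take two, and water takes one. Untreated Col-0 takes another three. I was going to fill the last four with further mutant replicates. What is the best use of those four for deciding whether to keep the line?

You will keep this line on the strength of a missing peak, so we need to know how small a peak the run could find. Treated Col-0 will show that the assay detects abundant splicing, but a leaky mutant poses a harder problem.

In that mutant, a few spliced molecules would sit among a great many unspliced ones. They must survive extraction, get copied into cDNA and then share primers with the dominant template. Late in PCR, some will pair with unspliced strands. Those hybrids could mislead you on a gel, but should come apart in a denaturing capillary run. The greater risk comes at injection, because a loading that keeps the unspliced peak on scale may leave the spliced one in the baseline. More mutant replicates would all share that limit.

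But suppose a faint peak does appear. Could a true null produce it? IRE1 recognizes a pair of hairpins around this intron, and polymerases can skip across folded template, so there is a risk that PCR itself makes a little product near the spliced size. It would recur in every replicate. Water and no-RT controls would stay clean because they have essentially nothing to amplify, and untreated Col-0 cannot define zero because it has working IRE1. You could discard a good line over an artifact.

So give the four capillaries to independent PCRs of genomic DNA, which contains no spliced copies and can come from a spare Col-0 leaf. Match the unspliced template input roughly to the mutant's, and use identical cycling and injection. Those traces also show the floor below which you cannot see activity.

Compare the spliced-size signal relative to the unspliced peak. Provided treated Col-0 is clearly positive, discard the line only if the mutants consistently exceed the genomic background and its scatter. Otherwise keep it, and report no splicing detected above background.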